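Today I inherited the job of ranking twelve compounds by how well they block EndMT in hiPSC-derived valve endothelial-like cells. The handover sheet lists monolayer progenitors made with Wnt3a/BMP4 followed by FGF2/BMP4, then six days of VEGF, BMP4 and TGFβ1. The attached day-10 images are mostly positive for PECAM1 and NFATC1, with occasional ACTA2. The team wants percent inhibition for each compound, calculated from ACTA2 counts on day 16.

First I need to rederive the cells with VEGF alone, since nothing here shows that this batch stays endothelial. BMP4 and TGFβ1 promote EndMT, which probably explains why cultures can pass on day 10 and then lose their markers without induction. Percent inhibition is 100 × (induced − compound-treated)/(induced − uninduced). A drifting control shrinks that denominator and makes the scores unreliable.

My steps will be these.

1. I will keep the progenitor stages and replate on day 4 onto Matrigel at 100,000 cells/cm², in E6 with 100 ng/mL VEGF-165. They get 10 µM Y27632 for one day.
2. I will renew E6 and VEGF every other day, leaving out BMP4, TGFβ1 and FGF2.
3. On day 10, I will save reference samples and measure GATA4, PECAM1 and NFATC1 by flow cytometry. I expect about 85–90% for each, although other progenitor protocols can yield far less.
4. Until day 16, controls will stay in 100 ng/mL VEGF, as lower doses are unproven. Induced wells will get E6 with 100 ng/mL FGF2 and 50 ng/mL TGFβ1, without VEGF.
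5. I will compare both groups with day 10. Controls must remain cobblestoned, keep PECAM1 and nuclear NFATC1, and show no marked increase in COL1A1, POSTN, CDH2 or TWIST1. ACTA2 should mark around 15% of control cells and about half of induced cells.
6. Once the line passes, I will run the compounds with matched vehicle and calculate inhibition.

The recipe has little evidence across lines, and other labs have mixed experiences, including much later drift. I will therefore stain spare uninduced wells along the way. My report should also say that these cells are less mature than adult valve endothelium, and that ACTA2 counts cannot separate conversion from overgrowth by other cells.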